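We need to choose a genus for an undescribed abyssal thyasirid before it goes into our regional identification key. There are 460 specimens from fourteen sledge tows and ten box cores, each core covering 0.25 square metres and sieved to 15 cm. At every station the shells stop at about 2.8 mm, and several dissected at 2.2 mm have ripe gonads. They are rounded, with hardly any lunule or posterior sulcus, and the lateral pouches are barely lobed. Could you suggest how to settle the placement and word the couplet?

Most people would first match these features to a small-bodied genus and write "adults under 3 mm, rounded". However, young individuals of larger thyasirids can look just like this, and both growth and shape change can continue after gonads ripen. Your stations may agree simply because the same gear missed the same animals. The genus could then be wrong, and a large specimen would key out elsewhere.

1. Break down the lengths by gear, noting penetration, depth sieved and area covered.
2. Put most of your effort into finding hauls that dug in and came up full of mud, including old museum lots from the region. Inspect large thyasirids filed under other names. On any new cruise, sieve the layers below 15 cm separately.
3. Work out what the cores exclude. With no large animals in area A, the 95% upper density limit is about 3/A. Your 2.5 square metres still allow 1.2 per square metre, or more if they are patchy, and tell you nothing about deeper mud.
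4. Order the shells by length and plot their proportions against it. Follow angularity, lunule, sulcus, sculpture and pouch lobing. Characters still changing at 2.8 mm cannot safely fix the genus.
5. Test any large candidates against your series using prodissoconch size and sculpture, or DNA. If they match, base the placement on the complete series and key both stages.
6. If no deep, bulky samples exist, mark the genus as provisional, keep maximum size out of the couplet, and state: "Examined shells reach 2.8 mm and are ripe at 2.2 mm. Larger animals may have been missed, and final size and form are unconfirmed."

The species may really be minute, and the same ceiling in deep hauls would support that far better than more sledge tows. The concern rests on a few field observations, with burial, rarity and patchiness all untested as causes, so treat larger adults only as a possibility.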